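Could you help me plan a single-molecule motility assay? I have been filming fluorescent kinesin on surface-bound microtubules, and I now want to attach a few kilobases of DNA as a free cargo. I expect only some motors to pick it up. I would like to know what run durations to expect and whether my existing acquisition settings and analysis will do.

Budget for runs about half again as long, and make sure your movies, dye lifetime, and microtubules could accommodate a doubled mean. A drag calculation predicts no change, but it overlooks escape. Bulky DNA diffuses slowly, so a motor that lets go can rebind before leaving, too quickly for the camera to notice. The evidence is modest and this mechanism is inferred, so measure your own factor.

Above all, give the DNA a second color and keep colocalized runs apart from the rest, or bare motors will mask the change. Fit both populations with an identical minimum duration and bootstrap their ratio of means, R. If gaps are brief and intrinsic detachment is unaffected, 1 − 1/R estimates the fraction of escapes that cargo converts into rebindings. Exponential distributions do not rule this out.

Check for equal velocities and for no binding by DNA alone. Shorter DNA or added salt should lower R. Quote both durations, and never carry R over to a stretched tether, where resolvable detachments show up as backward slips.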